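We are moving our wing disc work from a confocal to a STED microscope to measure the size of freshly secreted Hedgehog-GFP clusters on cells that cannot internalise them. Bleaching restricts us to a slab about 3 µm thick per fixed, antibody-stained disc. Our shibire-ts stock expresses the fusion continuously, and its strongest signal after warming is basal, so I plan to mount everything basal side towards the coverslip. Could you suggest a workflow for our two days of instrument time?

Do not choose the slab from that stock. With continuous expression, a Dynamin block produces basal membrane accumulation, which may represent older protein or greater total dose. When expression starts with the block, Hedgehog forms puncta with an apical bias and the basal buildup is absent. Higher resolution cannot tell old molecules from new ones, and a basal slab would exclude many of the clusters you want.

1. Build larvae carrying shibire-ts and Gal80ts-controlled Hedgehog-GFP, with wild-type Dynamin and a fluorescent marker expressed in the source. Use the cholesterol-modified protein, since the unmodified form coats apical surfaces and the lumen too evenly to count.
2. Keep them at 18°C, then give them eight hours at 32°C. Include unshifted larvae, induced larvae with normal Dynamin, and your continuous stock.
3. Minimise time at room temperature before fixation. Stain for GFP, Patched and cortical actin.
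4. Before the STED session, survey sibling discs by confocal at roughly 0.5 µm intervals through the entire epithelium and lumen. If newly induced discs have continuous basal outlines, look for leakiness in the unshifted ones.
5. Use the unshifted discs to set brightness and size cutoffs. Start at 0.03 µm³ for confocal data, and recalibrate for STED.
6. Check in orthogonal views that almost all particles touch the cortex and that none are both cytoplasmic and Patched-positive.
7. Measure 3D distances to the source to position your field. Expect most particles within about 8 µm.
8. Pick the slab and mounting orientation from XZ views of the newly induced discs. It will probably be apical or subapical, where you must distinguish overlying peripodial signal. Sample some basolateral slabs too.

Evidence for the apical bias is only qualitative, so let your survey settle the depth. Fixation can destroy fine basal protrusions, which means that apical clusters do not rule out basal transport.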